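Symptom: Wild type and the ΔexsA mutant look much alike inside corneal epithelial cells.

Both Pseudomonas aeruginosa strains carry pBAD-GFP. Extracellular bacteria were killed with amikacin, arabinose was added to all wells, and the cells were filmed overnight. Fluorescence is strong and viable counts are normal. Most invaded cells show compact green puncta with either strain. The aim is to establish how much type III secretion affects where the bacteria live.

Concluding that secretion barely affects location could be wrong. Inducing pBAD-GFP with arabinose can reduce type III secretion and cytoplasmic spread, making wild type resemble the mutant, which stays in vacuoles anyway. Brightness and viable counts can miss this.

Repeat with a type III secretion promoter driving GFP in wild type, omitting pBAD-GFP and arabinose. Keep induction for ΔexsA, which cannot activate that reporter. Compare location rather than brightness. The reporter misses bacteria whose secretion system stays off and undercounts vacuolar wild type, so limit your conclusion to bacteria expressing the system.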